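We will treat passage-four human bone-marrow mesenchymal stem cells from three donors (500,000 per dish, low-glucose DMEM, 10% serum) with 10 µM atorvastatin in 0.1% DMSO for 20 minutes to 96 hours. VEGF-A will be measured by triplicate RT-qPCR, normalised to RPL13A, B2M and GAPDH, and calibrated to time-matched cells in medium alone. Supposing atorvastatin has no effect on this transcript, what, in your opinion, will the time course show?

The treated cells receive DMSO and the calibrators do not, so any solvent effect would be attributed to atorvastatin. At 0.1%, DMSO is about 14 mM, roughly a tenth or less of the concentrations usually associated with marked differentiation or toxicity. A convincing false response would require a shift of roughly 1.5-fold to twofold, which is unlikely at this dose, although a vehicle control would be needed to attribute a small change.

Nutrient depletion could also matter, because VEGF-A responds to metabolic stress. Assuming 10 mL of medium, each dish holds about 55 µmol of glucose. At roughly 0.2 pmol per cell per hour, 500,000 cells consume about 10 µmol in 96 hours, or perhaps twice that with growth. Glucose should therefore last even if the statin slows growth in one arm. Shared drift and the early response to fresh serum cancel against the time-matched cells.

Finally, prolonged statin exposure could shift a reference gene, but a twofold change in just one of the three moves their geometric mean by only about 26%.

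The time course should be essentially flat, with relative VEGF-A expression near 1 from 20 minutes to 96 hours, roughly 0.8–1.3, and no substantial trend shared across donors.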